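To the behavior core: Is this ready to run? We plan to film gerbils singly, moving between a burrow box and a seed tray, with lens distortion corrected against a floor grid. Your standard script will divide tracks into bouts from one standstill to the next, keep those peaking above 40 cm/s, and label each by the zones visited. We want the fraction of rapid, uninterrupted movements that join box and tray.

Warped distances near the image edge are the common concern, and your grid correction covers them.

The other thing I check whenever speed and location are combined is whether a bout holds the complete movement. If it lasts only while the animal exceeds a high cutoff, the launch and the slowdown are lost, and travel between goals can pass for activity at one.

Your bouts run from standstill to standstill, so they already contain both. The 40 cm/s criterion chooses among them without shortening any, and the zones in each are those that the movement actually visited. The plan is ready, and we'll label the bouts just as the script delivers them.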